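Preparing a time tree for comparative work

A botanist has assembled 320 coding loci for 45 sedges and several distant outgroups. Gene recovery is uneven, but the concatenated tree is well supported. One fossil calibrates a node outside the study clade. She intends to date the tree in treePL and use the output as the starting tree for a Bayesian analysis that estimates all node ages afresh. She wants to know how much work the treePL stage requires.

The effort depends on what the dates are for. When a penalized likelihood age resting on a distant fossil is reported as a finding, it should be recalculated under alternative alignments and completeness filters. These can change relative branch lengths, and hence ages, in ways that bootstrapping one matrix cannot reveal.

The botanist's treePL dates only initialize a Markov chain. A converged chain does not depend on its starting ages, so shifts in those ages will not reach her results. A single ordinary run is sufficient.

She should root the tree, enter the alignment length and calibration, prime the optimizer, select a reasonable smoothing value and run treePL. She should then confirm that the output is ultrametric, has positive branch lengths and satisfies every age and monophyly constraint in the Bayesian model. Bootstrap dating is unnecessary.

Afterwards, she discards burn-in and checks that independent chains agree. The robustness of the final Bayesian ages, including their dependence on the alignment, is a matter for that later analysis, and additional treePL runs would not establish it.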